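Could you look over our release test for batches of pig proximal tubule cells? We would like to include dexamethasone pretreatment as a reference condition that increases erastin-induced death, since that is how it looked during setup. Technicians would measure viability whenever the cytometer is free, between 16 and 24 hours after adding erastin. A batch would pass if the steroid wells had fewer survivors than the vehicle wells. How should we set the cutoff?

Hold off on the cutoff, because a good batch might pass in the morning and fail that evening. Dexamethasone's early sensitization can turn into protection, probably as receptor-mediated ferritin production restricts iron enough to offset depleted glutathione. Only one human line supports this, so check yours. With identical pretreatment, read erastin-treated wells at 16, 20 and 24 hours, extending until control death is extensive. Compute R = steroid survival / vehicle survival per replicate and time, and test the treatment-by-time interaction. Track labile iron, ferritin and glutathione too. Then fix a reading time where R stays reliably below 1.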